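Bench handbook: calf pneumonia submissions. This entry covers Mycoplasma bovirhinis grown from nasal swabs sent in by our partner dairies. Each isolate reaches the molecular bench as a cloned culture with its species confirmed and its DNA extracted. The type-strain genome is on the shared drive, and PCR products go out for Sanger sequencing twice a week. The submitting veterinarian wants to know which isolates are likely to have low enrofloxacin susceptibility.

The usual type-strain primers can return clean, wild-type parC reads while missing a mutation in parC′, a divergent homolog common in Japanese isolates.

1. Design parC′ primers from field genomes, because parC primers miss it.
2. Sequence gyrA, parC and parC′ separately for every isolate, because successful parC amplification does not exclude parC′.
3. Predict low susceptibility when a GyrA Ser83 substitution accompanies a Ser80 substitution in either homolog (E. coli numbering), because GyrA alone discriminates poorly.
4. Check some calls against minimum inhibitory concentrations, because the role of parC′ rests on association.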